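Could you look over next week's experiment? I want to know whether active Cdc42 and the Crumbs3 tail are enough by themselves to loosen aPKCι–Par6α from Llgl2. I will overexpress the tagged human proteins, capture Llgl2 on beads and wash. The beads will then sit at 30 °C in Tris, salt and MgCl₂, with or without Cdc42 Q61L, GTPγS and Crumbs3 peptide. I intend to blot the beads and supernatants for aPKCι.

Your design fits your question. The trap with this complex lies in ATP-driven release: at 16 °C, ATP removes most of the kinase from washed beads unaided, and a strong need for the regulators appears after preloading with ADP and Mg²⁺. Your reactions contain no ATP, so there is no rapid ATP-driven release to hide what the regulators do.

1. Divide one washed preparation into equal portions, and save one as the starting sample.
2. Give the test portions 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide.
3. Give the controls matching buffer, GTPγS and peptide solvent.
4. Incubate at 30 °C and separate beads from supernatant at several times, including 20 minutes.
5. Normalize retained aPKCι to Llgl2 on the beads, and compare each sample with its control from the same time.

Expect the pair to remove roughly half of the kinase by 20 minutes. Run the assay without preloading, and read any release above the control as destabilization by the regulators.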